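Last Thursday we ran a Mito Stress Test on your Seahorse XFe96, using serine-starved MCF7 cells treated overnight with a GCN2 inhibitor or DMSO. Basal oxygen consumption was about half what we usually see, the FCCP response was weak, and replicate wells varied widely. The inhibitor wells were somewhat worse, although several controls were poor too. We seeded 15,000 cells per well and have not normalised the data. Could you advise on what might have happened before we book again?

My best bet is that too few cells remained attached, and unevenly. Serine starvation slows MCF7 growth, and washes can remove stressed cells. With poor controls and no normalisation, you cannot yet attribute anything to the inhibitor.

1. Check cell coverage first, using any images or a nuclear stain if you kept the plate. Oxygen consumption and acidification falling together across wells would support this. Next time, compare 15,000, 20,000 and 30,000 cells on poly-D-lysine, rest the plate for an hour at room temperature after seeding, and wash gently.

2. Starvation may have lowered respiration itself, which would show as low rates even in well-covered wells. Include serine-fed controls with and without inhibitor, plus a shorter starvation.

3. FCCP may have been suboptimal, although that would not explain low basal rates. Titrate a fresh aliquot at 0.25, 0.5, 1 and 2 µM on starved cells. Use pH 7.4 assay medium with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine.

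Please also check Thursday's calibration and background wells in Wave, and send us the file if either looks abnormal, as that suggests a cartridge or instrument problem.

I would book one optimisation plate, with at least four wells per condition, and normalise to Hoechst counts afterwards. If coverage stays uneven, starve and treat in flasks, then plate equal viable numbers on Cell-Tak on the day.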